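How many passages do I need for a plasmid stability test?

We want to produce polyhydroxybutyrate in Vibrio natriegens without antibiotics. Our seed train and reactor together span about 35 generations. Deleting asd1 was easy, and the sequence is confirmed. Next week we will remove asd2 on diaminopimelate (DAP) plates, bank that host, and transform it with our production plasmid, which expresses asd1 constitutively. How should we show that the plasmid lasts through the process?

Four 1:1,000 passages, each regrown to the same density, give about 40 generations. However, transform before you delete asd2, or you will probably have no strain to passage. DAP supplements seem unable to sustain V. natriegens once its own synthesis is gone. Your first deletion was easy because asd2 covered for it.

Check that the production plasmid lacks the asd2 homology arms and any guide target, and that its origin and temporary marker suit your editing plasmid. Put it into the single mutant, then delete asd2 on normal salt-supplemented plates, selecting for both plasmids. Verify both loci by sequencing PCR products primed outside the arms, since these clones will not need DAP. Cure the editing plasmid and bank the complemented strain.

Poor import is only the suspected cause, and this workaround is borrowed from general essential-gene practice. Check it by also editing an empty-vector strain on DAP.

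Then run your passages without antibiotics. Plate nonselectively at each transfer, and report the fraction of colonies still carrying the plasmid, along with polymer content.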